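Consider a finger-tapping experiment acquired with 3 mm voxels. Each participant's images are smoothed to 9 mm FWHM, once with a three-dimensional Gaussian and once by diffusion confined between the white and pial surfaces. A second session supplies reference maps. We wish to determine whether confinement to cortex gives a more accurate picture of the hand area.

Each voxel records signal plus noise. For independent, unit-variance noise, averaging with weights w summing to one leaves variance Σw², equivalent to averaging N = 1/Σw² voxels. Gaussian weights in d dimensions give N ≈ (1.5 × FWHM/voxel size)^d. Here that is roughly 90 in a volume but 20 in one-voxel-thick cortex. Equal widths therefore confound anatomy with weaker averaging.

To separate them, calculate N from each participant's actual weights and narrow the Gaussian until median gray matter N matches. Since independence is approximate, check real residual variances. Claim improved accuracy from anatomy only if diffusion outperforms both this Gaussian and no smoothing.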